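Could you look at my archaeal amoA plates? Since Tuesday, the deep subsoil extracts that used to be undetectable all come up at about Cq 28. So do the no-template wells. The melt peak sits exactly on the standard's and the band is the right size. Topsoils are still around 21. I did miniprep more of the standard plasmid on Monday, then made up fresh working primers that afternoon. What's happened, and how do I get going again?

You almost certainly got standard plasmid into Monday's working primers. The uniform Cq suggests a shared reagent, with water or master mix the next suspects.

- Discard the working primers and opened water and mix. Clean benches, racks and pipette exteriors with fresh 10% bleach, then water.
- Remake primers away from the plasmid, using filter tips and different pipettes.
- Run eight no-template wells before any samples. If they still amplify, suspect the primer stocks and reorder.

Repeat all subsoils run since Tuesday, alongside extraction blanks. The topsoils are seven cycles ahead, so contamination contributes about 1%, and they are usable with a note. Refit the curves without standards later than about Cq 24, and in future aliquot primers before handling plasmid.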